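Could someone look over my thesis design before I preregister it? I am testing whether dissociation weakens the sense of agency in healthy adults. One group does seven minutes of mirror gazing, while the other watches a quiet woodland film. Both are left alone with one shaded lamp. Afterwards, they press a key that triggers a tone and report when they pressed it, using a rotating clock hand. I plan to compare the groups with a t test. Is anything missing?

The most useful change is to replace your control. Watching a calm film alone in low light is a mild dissociation induction. It raises absorption, and in people with average or high trait dissociation it also raises depersonalization/derealization (DPDR). You could lose something like half of your agency difference, although that figure is very uncertain.

1. Display a neutral factual article for controls, perhaps on the history of fresco painting. Use the same room, lamp, and seven minutes, and say, "Please read this article until I ask you to stop." Keep the woodland film only if you can afford a third arm.

2. Collect trait dissociation on another day, so that the session cannot colour the answers.

3. Score DPDR and absorption separately at baseline, after the induction, and after the clock task. Start that task immediately and keep it short, because the state may fade within about ten minutes.

4. Preregister that average and high dissociators will gain DPDR with the mirror or film, change little with reading, and gain absorption in every arm. Low dissociators may report no DPDR change. Warning people about facial illusions brings no reliable benefit.

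5. Fit state score ~ condition * time * trait + (1 | participant). With three arms, use contrast weights of (2, −1, −1) and (0, 1, −1) for reading, film, and mirror.

6. Estimate the readers' own DPDR change at low, average, and high trait scores. If it rises, similar agency across groups cannot show that dissociation has no effect.

7. Add an agency questionnaire. High dissociators may report reduced agency even after reading, while the timing effect need not depend on trait. A larger shift of the perceived keypress toward the tone indicates more agency.

Support for reading is limited and comes from students, and the timing evidence is modest, so treat step 6 as essential.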